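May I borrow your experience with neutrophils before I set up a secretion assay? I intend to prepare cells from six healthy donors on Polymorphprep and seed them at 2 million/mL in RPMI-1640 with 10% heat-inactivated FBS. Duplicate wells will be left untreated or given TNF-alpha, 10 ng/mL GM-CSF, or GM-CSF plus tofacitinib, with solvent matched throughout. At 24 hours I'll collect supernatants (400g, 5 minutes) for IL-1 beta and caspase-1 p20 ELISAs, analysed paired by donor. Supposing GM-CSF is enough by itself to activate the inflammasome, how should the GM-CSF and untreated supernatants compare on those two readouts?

I start with what each readout needs. IL-1 beta release requires both synthesis of the precursor and its cleavage, while p20 reflects processing of caspase-1, which neutrophils already contain. If GM-CSF alone activates the inflammasome and supplies the precursor, as its transcriptional effects make plausible, both should accumulate over 24 hours.

Could GM-CSF simply kill more cells and spill these proteins? That would require more lysis in treated wells, but GM-CSF is a strong neutrophil survival factor. The untreated cells will undergo more apoptosis, and any secondary necrosis could add caspase-1 background there, narrowing the difference. To erase it, that leakage would have to rival the stimulated release. I doubt it will, since many apoptotic neutrophils still have intact membranes at 24 hours, resting cells hold little pro-IL-1 beta, and 400g is a gentle spin. Supernatant LDH would be an easy check.

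I also wonder about residual monocytes, which make far more IL-1 beta per cell. A percent or so could contribute appreciably, so I would check purity before attributing all the release to neutrophils. They would tend to enlarge the response, though, leaving its direction unchanged.

So I expect both IL-1 beta and caspase-1 p20 to be higher with GM-CSF than in each donor's untreated wells. Untreated IL-1 beta should sit near the detection limit, while p20 may have a measurable baseline and a smaller fold rise. The amounts will vary among donors, and tofacitinib should reduce both by inhibiting JAK2 signaling from the GM-CSF receptor.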